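A microbiologist typing Listeria naturally assumes that the PCR bands for serotype 1/2b identify that serotype. Yet some other strains have gained or lost marker genes and give identical bands, inflating the count however often the test is repeated. A signature established in familiar material may have other owners elsewhere.

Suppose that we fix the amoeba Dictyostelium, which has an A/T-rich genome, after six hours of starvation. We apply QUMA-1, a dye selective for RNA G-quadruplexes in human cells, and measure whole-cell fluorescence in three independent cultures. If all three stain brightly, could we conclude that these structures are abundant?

The inference rests on a single signature in unfamiliar material, where unexamined sources may swell the total. Fluorescence corresponds to the bands, and replicate cultures to repeated PCRs. The possible impostor is DNA: in fixed Plasmodium falciparum, also A/T-rich, much QUMA-1 signal is nuclear and DNase-sensitive, and only part is RNase-sensitive. Whether the amoeba behaves likewise needs testing.

Brightness alone therefore supports no conclusion about RNA quadruplex abundance. Incubate parallel fixed, permeabilised slides for one hour at 37°C with buffer, DNase at about 0.12 U/µl, or RNases A and T1. Stain with 1 µM QUMA-1, adding DAPI to verify DNA digestion. Accept only RNase-sensitive, DNase-resistant fluorescence as candidate RNA signal.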